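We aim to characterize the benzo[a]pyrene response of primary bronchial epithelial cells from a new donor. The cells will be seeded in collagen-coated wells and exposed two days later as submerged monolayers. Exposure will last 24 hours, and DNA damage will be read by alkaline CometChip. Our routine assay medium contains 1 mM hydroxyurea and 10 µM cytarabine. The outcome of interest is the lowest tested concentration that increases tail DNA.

Hydroxyurea and cytarabine make bulky adducts detectable by stopping excision repair while the strand is still cut. Their concentrations need lowering when bronchial cells have been differentiated at the air-liquid interface, because the routine amounts then raise damage in vehicle controls. Our cells will be submerged monolayers, which tolerate those amounts. We will use **1 mM hydroxyurea and 10 µM cytarabine as usual**.

1. Replicate wells will receive vehicle or a benzo[a]pyrene dilution series, with equal DMSO in all wells. Doses will be expressed as concentrations in the medium and will extend low enough to include an inactive level.
2. The whole series will be run twice in parallel, once with inhibitors for the full 24 hours and once without. A flat response without them will not count as evidence of safety, since repair breaks are normally brief.
3. Ethyl methanesulfonate will show that the chip detects damage. It should be positive under both conditions, so evidence of trapping must come from the difference between the two benzo[a]pyrene series.
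4. Cells will be trypsinized, neutralized and loaded without delay. Lysis, alkaline unwinding, electrophoresis and staining will follow our normal settings.
5. Each culture well will contribute one median percent tail DNA value. Vehicle wells will undergo the ordinary check against our historical range.
6. Each concentration will be tested against the vehicle sharing its inhibitor condition, with adjustment for multiple comparisons. The experiment will be repeated on independent days.
7. Companion wells will provide lactate dehydrogenase release to identify toxic concentrations, and CYP1A1 induction to check that this donor's cells can activate the compound.

We will report the lowest noncytotoxic concentration giving a reproducible, significant increase. If that increase requires the inhibitors, we will describe it as consistent with excision repair, without assigning it to a particular adduct.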